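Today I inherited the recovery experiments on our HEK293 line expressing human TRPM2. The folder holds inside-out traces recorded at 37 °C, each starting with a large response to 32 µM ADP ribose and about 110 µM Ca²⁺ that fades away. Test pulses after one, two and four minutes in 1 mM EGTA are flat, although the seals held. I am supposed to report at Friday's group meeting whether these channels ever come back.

I can't call this permanent yet. EGTA leaves around 1 nM Ca²⁺, which is too little to activate the channel but seems enough to hold it inactivated, because that state grips Ca²⁺ far more tightly. I need low picomolar levels, so I'll make a pH 7.1 wash with 10 mM CDTA. Magnesium stays out because it competes for the chelator, and ADP ribose stays out because it stabilizes the trapped state. I expect only some current back. Since support for this is qualitative, I'll give one patch EGTA and then CDTA for matching times, probing briefly after each.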